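An optical reading includes everything that absorbs or emits in its channel, so a blank fails when its background differs from the sample's.

Bacteria growing in brown wood hydrolysate can lighten it, probably by degrading coloured components. An uninoculated blank stays dark, so the lost colour cancels some of the cloudiness from new cells, and growth reads low.

An imaging probe meant to light up only after an enzyme activates it still glows faintly when intact. Left unwashed on tissue, it is scored as activated, and healthy areas look more like tumour.

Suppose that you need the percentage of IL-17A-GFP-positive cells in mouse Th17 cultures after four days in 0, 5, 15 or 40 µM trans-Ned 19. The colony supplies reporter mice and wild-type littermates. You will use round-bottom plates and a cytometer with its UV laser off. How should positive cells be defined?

Here too the background can vary between samples, because the treatment is fluorescent. Retained drug corresponds to the intact probe, and vehicle cells to the unrepresentative blank. Since light is gained, the count will err upward. The probe's two forms can be separated using full spectra, but a single GFP detector requires matched controls.

Trans-Ned 19 can reach that detector even with UV off, so a vehicle gate can produce a reproducible, dose-dependent false increase. There is no general correction factor.

1. Culture wild-type cells at all four doses, matching activation, exposure, washing and acquisition.
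2. Place each dose's cutoff at the 99.5th percentile of its wild-type cells.
3. Apply that cutoff only to reporter cells given the same dose.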